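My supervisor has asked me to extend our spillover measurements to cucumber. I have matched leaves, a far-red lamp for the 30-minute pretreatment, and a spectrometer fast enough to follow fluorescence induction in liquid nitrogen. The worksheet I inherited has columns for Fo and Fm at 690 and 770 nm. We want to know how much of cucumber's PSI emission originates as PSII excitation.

The customary calculation divides Fv/Fm at 770 nm by that at 690 nm, but it wrongly assumes that PSII has stopped emitting so far out. In leaves, PSII trails off gently while PSI drops steeply, so beyond roughly 750 nm the channel gets dirtier again. With a 15% PSII contribution, I would write down 0.38 for a true spillover of 0.27.

My worksheet therefore needs whole spectra. From each replicate I'll take Fm(λ) and R(λ) = Fv/Fm, plot R between 730 and 780 nm, and put the PSI channel at the bottom of the valley. That shape is established for few species, so I must see it in cucumber myself.

Next I'll adjust a, b and RI by least squares until γR690 + (1 − γ)RI matches that plot. Here γ = (a + bλ)/Fm(λ) is the PSII contribution, and RI is uncontaminated PSI's ratio. I'll reject fits that miss the valley, put RI above its floor, or let γ leave the range 0 to R/R690.

I'll report S = (R/R690 − γ)/(1 − γ) at my channel, alongside results for a mildly curved tail and for γ spanning 0–0.20.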